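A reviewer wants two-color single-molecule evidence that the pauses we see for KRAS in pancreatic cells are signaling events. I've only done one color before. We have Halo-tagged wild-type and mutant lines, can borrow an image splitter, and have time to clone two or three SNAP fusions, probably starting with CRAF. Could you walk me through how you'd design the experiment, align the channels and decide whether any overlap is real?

I'd test whether CRAF is present more often on paused KRAS than on moving KRAS. Clone SNAP-CRAF, its Ras-binding-deficient R89L version as the key control, and SNAP-SOS1 ahead of SNAP-BRAF, because KRAS can also pause on its activator without signaling. Express them weakly, label Halo sparsely with JF549, and label SNAP more fully with a far-red dye, starting around 100 nM. Compare starved and EGF-stimulated wild-type with the mutant, imaging both channels simultaneously at 20 to 30 ms in about 20 cells per condition across three days. Avoid S17N as a negative control for pausing, since it holds on to SOS1 and may pause more than oncogenic KRAS after EGF. SOS1 trapping may not occur in your cells, so check its overlap with pauses too.

For alignment, image 100 nm multicolor beads across the field before and after each session. Fit an affine or polynomial transform, aiming for under 20 to 30 nm error on beads excluded from the fit. Check bleed-through with singly labeled cells, and dye sticking with cells lacking SNAP, since stuck dye mimics pauses.

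Call pauses blind to CRAF, then count overlap when spots stay within about 100 nm for at least three frames. Estimate chance by shifting one channel in time or space within each cell. Real overlap should exceed that baseline, rise with activation and largely vanish with R89L. Expect low percentages, because endogenous partners are invisible.

Plot CRAF intensity aligned to pause onset, which shows timing even when events are scarce. Describe the result as effector engagement, and pair it with phospho-ERK under matching conditions to support signaling.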